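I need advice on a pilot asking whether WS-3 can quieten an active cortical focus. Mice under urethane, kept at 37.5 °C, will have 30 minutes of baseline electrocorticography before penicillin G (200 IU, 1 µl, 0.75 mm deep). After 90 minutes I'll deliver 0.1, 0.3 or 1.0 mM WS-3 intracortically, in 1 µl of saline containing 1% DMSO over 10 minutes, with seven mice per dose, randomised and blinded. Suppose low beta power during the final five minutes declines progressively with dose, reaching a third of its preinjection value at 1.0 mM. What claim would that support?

The obvious reading is that WS-3 suppresses activity at an established penicillin focus in a dose-dependent way. Large, sharp epileptiform discharges contribute substantial power across frequencies that include low beta, so fewer or smaller discharges should lower that measure.

What could undo this is the lack of a vehicle-only group. A penicillin focus can wane over hours, urethane depth can drift, and injecting another microlitre containing DMSO could dilute the penicillin or disturb the tissue. Any of these might lower power relative to the preinjection value without help from WS-3.

To explain your result, however, those effects would have to grow with the WS-3 concentration. All three groups receive the same volume and the same 1% DMSO, at the same rate and at the same time after penicillin, with allocation randomised and blinded. Rundown and vehicle effects should therefore lower all three by about the same proportion, and would not produce a progressive decline with dose. The 0.1 mM group also gives you a working comparator: if that dose has some suppressive effect of its own, comparing 1.0 mM against it understates the drug's effect.

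So the straightforward reading holds, provided the trend is clear against the variation among the seven mice per dose. Test each animal's log ratio of final to preinjection power against log dose, and report the slope with its confidence interval. You could then claim that intracortical WS-3 acutely and dose-dependently reduces low beta power at an active penicillin focus in urethane-anaesthetised mice, with power at 1.0 mM falling to a third of its preinjection value. That figure describes the total change after injection, while the differences between doses are your evidence for drug action. This would be a positive pilot result for quietening the focus.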